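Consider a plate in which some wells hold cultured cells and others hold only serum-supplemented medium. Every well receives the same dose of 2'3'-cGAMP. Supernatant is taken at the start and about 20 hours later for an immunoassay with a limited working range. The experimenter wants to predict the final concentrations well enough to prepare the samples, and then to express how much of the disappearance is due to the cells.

Wash the cells into medium with 10% charcoal-stripped FBS, and expect roughly the input concentration wherever they supply no active ENPP1. The reasoning follows from the two sources of hydrolysis.

At low substrate concentration, approximate both as first-order processes, with rate constants s for serum and c for cells:

C(t) = C₀ × exp[−(s + c)t].

Ordinary FBS contains soluble ENPP1, making s large enough to obscure c. It is natural to assign stripped FBS the same s, because charcoal mainly removes small molecules. In fact, stripped FBS can lack the activity, making s approximately zero. When c is also negligible, C(t) ≈ C₀.

For an assay midpoint m, the dilution factor is then C₀/m. An input of 100 ng/mL and a midpoint of 2.5 ng/mL give 1:40. Assuming extensive decay would leave these samples badly underdiluted. Add gentler dilutions where cells may express ENPP1.

Defining recovery as R = C(t)/C₀ and dividing out the serum term gives:

Cell-dependent loss = 1 − exp(−ct) = 1 − R(cells)/R(cell-free).

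Support for a negligible s is limited to one product, so verify that cell-free recovery approaches one for each lot.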